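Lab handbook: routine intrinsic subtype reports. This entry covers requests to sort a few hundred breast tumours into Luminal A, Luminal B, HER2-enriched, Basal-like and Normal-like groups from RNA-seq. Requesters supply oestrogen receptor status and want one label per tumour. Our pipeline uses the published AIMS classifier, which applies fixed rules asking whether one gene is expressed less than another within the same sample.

Conventional PAM50 calls vary when gene medians come from a random subset of tumours, because each draw shifts the reference and flips near-ties. That workflow needs recentring on equally weighted subtype means. Our classifier compares genes inside one sample under fixed rules, so no reference tumours are drawn and the standard procedure applies.

1. Quantify expression with the usual pipeline, which supplies the gene-level values that the rules compare.
2. Map genes to Entrez identifiers, because the classifier uses these to find its gene pairs.
3. Supply the expression values uncentred, as the classifier specifies, since its input is the ordering of genes within each tumour.
4. Run the classifier once. The same profile gives the same answer whichever other tumours accompany it.
5. Join the labels to the sample identifiers and receptor status, so that the requester can match them to patients.
6. Name the classifier in the report, so that it can be cited, and release the labels from that run as final.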